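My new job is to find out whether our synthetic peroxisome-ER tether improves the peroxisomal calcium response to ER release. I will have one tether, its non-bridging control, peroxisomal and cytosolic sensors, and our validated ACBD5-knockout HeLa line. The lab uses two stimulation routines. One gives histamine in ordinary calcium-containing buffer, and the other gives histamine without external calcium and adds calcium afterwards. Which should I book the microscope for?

I should use the two-stage routine and run a straightforward comparison of tether against control. My question concerns calcium released from the ER, and histamine in ordinary buffer would mix that with calcium entering across the plasma membrane.

Does the design need anything larger? When cells still have their native tether, a synthetic one can boost the response and yet give no detectable rescue once ACBD5 is depleted. That is why replacement claims normally need both control and ACBD5 siRNA. Our line already lacks ACBD5, so any improvement occurs without it, and siRNA would have nothing to remove. I am also making no comparison between linkers, where changes in targeting or peroxisome position could be mistaken for an effect of spacing.

That leaves these steps.

1. I will co-transfect the peroxisomal sensor with either the tether or the non-bridging control, 24 hours before imaging.
2. On the day, I will image the tether against a peroxisome marker in sensor-expressing cells, as a routine check of where it goes.
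3. I will record a baseline in calcium-free buffer, then add 100 µM histamine to release ER calcium.
4. After that first response, I will add 1 mM calcium and record the rise due to plasma membrane entry.
5. I will repeat the assay with the cytosolic sensor, because tethers can lower the baseline in both compartments.
6. I will repeat the comparison across independent transfections and report the baseline and the two rises separately.

The first rise decides the matter. Loss of ACBD5 can spare the second, so a healthy response to added calcium would say little about rescue.

I will book the two-stage routine without siRNA. If the tether reproducibly lifts the first rise above the control, I will conclude that it improves the response in cells lacking ACBD5.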